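Can a label work perfectly and still mislead? In mice, the genetic driver Cdh5-CreERT2 marks blood vessel lining. It also marks some placental trophoblast, probably because this tissue uses the same gene, so spaces holding maternal blood can be mistaken for fetal vessels.

In yeast, Annexin V reveals a lipid exposed at membrane wounds. Normal division scars apparently expose it too, inflating the damage count unless a wall stain picks out their rings. In both cases, real signal comes from an unintended source.

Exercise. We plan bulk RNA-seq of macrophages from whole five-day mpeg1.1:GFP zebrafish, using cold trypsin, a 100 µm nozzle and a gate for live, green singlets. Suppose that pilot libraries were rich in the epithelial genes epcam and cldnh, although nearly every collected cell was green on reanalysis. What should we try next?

Solution. One label both selects and verifies these cells, so anything sharing it passes twice. The likely counterparts of trophoblast and scars are metaphocytes, immune cells that express both epithelial genes. We risk giving macrophages an epithelial programme that belongs to them.

Even at five days, metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe mpeg1.1, so tighter GFP or autofluorescence gates cannot define macrophages. Try an independent identifier, such as a red mfap4 reporter. Compare double-positive, GFP-only and total green cells by qPCR for epcam, cldnh, flt3, eomesa and mpx, which together cover the four populations. All should decline in double-positives. If no second reporter validates, sequence single cells and sum macrophage counts per replicate.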